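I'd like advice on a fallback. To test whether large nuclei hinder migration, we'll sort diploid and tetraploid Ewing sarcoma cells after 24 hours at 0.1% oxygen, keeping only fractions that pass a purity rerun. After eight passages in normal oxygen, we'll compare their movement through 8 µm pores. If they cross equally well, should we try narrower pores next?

A badly mixed sort is the first thing most people would suspect, but your purity rerun would catch that.

I would look at the assumption that weeks of ordinary culture make a stressed population an ordinary control. Former environments can leave long-lasting marks. Killifish first tested warm retain extra heat tolerance after weeks in the cold, possibly through slow adjustment or lasting hardening.

Hypoxia is your warm spell, and expansion your weeks in the cold. Your cells add a twist, because their change can appear during the wait. In one Ewing line, exposed diploids develop tetraploid-sized nuclei over six to ten passages, perhaps from delayed division failures. Whether their migration changes is unknown, but you could be comparing large nuclei with large nuclei and deciding that size is irrelevant.

Before changing pores, find out whether you still have a small-nucleus group, since a clean sort doesn't cancel the exposure. Sort both fractions from unexposed cells too, and use those diploids, which should stay small, as your passage-matched reference. Measure nuclear area in all four fractions after sorting, every few passages and on the day of the assay, with DNA cytometry to confirm ploidy. If you need exposed cells that are still diploid, run the migration early and verify them then.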